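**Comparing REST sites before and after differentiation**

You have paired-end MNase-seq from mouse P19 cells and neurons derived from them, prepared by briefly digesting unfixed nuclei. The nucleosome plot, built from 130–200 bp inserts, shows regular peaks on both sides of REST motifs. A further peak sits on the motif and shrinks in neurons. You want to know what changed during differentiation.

**Possible cause.** Bound REST sites can yield 122–137 bp fragments, so your filter may be scoring factor as nucleosome.

**Remedy.** Rebuild the flanking profile from 162–188 bp inserts, leaving out 138–161 bp even though that removes 147 bp cores. Give 122–137 bp its own track.

**Verification.** Reports vary between labs, so confirm the cutoffs on a length-versus-position plot from undifferentiated cells. Before identifying the peak or declaring REST lost, perform REST ChIP in both states and H3 ChIP after light and heavier digestion. Fragile nucleosomes can contribute similar fragments at CTCF sites.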